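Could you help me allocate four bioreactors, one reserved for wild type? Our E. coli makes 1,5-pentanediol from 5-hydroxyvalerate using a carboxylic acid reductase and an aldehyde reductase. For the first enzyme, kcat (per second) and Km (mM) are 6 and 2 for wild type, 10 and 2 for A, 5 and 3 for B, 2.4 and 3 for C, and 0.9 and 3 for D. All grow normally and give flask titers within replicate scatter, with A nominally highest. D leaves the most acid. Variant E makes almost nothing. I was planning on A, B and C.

I would run A, C and D. Drop E, but don't hold the acid against D. Bioreactors carry more flux than flasks, and a fast reductase may then make aldehyde quicker than it is cleared. The excess harms cells or is oxidized back to acid, wasting ATP and NADPH. D could avoid that.

1. Compare rates using v = kcat × S/(Km + S). Assuming S lies between 0.5 and 10 mM, A has about 1.7 times wild-type activity, B 0.7, C 0.3 and D 0.1. The true S is uncertain, but kcat/Km gives the same order.
2. Cover that range. A is your best flask producer, D is the slowest that holds its titer, and C splits the large gap between D and wild type.
3. Sample diol, acid and biomass throughout, plus aldehyde if you can. Better growth and conversion with D would suggest overload, which you can check by expressing wild type more weakly.
4. Repeat the winner and try it in fed-batch before adding mutations.

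The evidence for slow variants is limited, so D may lose, but it deserves a vessel.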